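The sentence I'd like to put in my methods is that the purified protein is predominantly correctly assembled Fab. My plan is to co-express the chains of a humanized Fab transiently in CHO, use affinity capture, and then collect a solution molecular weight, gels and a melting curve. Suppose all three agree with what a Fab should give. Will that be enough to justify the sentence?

Agreement only helps if some other product would have disagreed. Here there is one that wouldn't. Some humanized heavy chains are secreted in this system as stable, disulfide-linked pairs, even when light chain is supplied. Two Fd (VH-CH1) chains weigh roughly 50 kDa together, separate into 25 kDa chains on reduction and melt within the Fab range. Choosing CH1 resin for capture wouldn't help, since it binds them too.

Most antibodies make no appreciable dimer, but the tendency depends on sequence, and none of my measurements establishes which kind I have. Even the word "predominantly" goes too far.

The two pairings do differ in precise mass. I'll calculate Fd–light and Fd–Fd from the mature sequences, allowing for disulfides, and look for both by non-reduced intact LC-MS. Fd–light alone would support my sentence within the detection limit. Fd–Fd would establish dimer without fixing its exact share.

Until that run, my draft will read "consistent with Fab, Fd homodimer or a mixture."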